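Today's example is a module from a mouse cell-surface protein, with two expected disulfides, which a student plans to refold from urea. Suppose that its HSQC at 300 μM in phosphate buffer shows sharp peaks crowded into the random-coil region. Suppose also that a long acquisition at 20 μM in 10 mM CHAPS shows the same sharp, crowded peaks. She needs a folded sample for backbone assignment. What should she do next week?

She should work on the protein itself, and I want you to see why that is the right call.

There are times when a crowded spectrum sends you back to the bench too early. Refolded TGM-D1, a domain from an intestinal worm, gives mostly random-coil peaks, but dilute it to 20 μM with 10 mM CHAPS and many dispersed peaks appear. Aggregation of a folded domain is the likely reason, though it is unproven. That is why we record under those conditions before remaking a similar domain, and why we test its binding separately, watching a labeled partner without detergent.

Now look at the conditions of her second spectrum. It is already at 20 μM, already in 10 mM CHAPS, and still crowded. That doesn't tell us exactly what is wrong, but it leaves her no reason to delay the usual repairs.

So she should check for free thiols and run a nonreducing gel to look for disulfide-linked oligomers. She should confirm that her boundaries include the whole module and all four cysteines. Then she should screen new refolding conditions, beginning with the redox buffer.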